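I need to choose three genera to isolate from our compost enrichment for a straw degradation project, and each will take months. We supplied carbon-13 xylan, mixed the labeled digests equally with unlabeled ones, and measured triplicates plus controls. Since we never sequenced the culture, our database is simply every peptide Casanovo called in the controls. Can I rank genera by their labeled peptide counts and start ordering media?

Redo the search before ranking. Incorrect predictions with the same mass as genuine peptides can win their spectra, so a good xylan consumer may lose counts to another genus or to none. Weeding out odd hits cannot give those counts back.

Restrict the database to Casanovo scores above 0.99 and search again with cleavage off at 1% false discovery. The peptides rescued can outnumber those dropped. As that threshold isn't universal, rerun at nearby values, favoring the most replicated labeled peptides matching plausible compost organisms. Then rank genera having at least three replicated peptides.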